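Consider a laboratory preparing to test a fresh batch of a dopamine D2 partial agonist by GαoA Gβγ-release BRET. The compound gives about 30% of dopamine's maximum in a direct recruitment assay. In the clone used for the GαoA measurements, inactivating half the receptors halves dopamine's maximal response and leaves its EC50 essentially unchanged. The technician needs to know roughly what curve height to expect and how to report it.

Expect a clearly partial curve, using 30% as a rough guide. Weak agonists climb to dopamine's maximum at GαoA when spare receptors saturate the sensor. In this clone, dopamine's response falls in proportion to receptor number, so there is no appreciable reserve. Follow the normal procedure: run a full dilution series beside dopamine, fit with the maximum free, and report the ratio of baseline-subtracted maxima as relative efficacy at GαoA. Reserve is inconsistent between laboratories and can drift with expression, so verify that an aripiprazole control remains partial.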